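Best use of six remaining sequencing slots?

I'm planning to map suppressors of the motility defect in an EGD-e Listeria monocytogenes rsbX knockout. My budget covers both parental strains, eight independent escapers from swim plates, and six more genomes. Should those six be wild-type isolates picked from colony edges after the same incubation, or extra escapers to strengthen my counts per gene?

Your variants will come from plates that select for spreading in normal cells too. In EGD-e, both escapers and wild-type edge isolates acquire fliM mutations, so extra escapers would reinforce a hit that doesn't require the knockout. The probable suppressors are split among SigB-pathway genes.

Choose the wild-type edges, from six independent colonies. Tally escaper changes by pathway, keeping genes found in both backgrounds as lower-ranked candidates. Then reconstruct pathway and fliM alleles, apart and together, in the unselected knockout, and judge rescue within the first day, ahead of new mutants.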